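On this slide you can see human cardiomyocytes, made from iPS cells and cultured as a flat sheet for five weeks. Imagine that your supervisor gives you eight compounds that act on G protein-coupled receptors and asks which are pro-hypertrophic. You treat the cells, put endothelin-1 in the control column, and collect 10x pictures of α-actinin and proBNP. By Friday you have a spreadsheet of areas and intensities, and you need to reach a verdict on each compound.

Most of you would sort by cell area, since hypertrophy means growth. Yet here even endothelin-1 can leave size unchanged, with fibers that look brighter but cover less area. Next you would try proBNP. Unfortunately, a compound can raise natriuretic peptide transcripts severalfold and still look negative on that stain.

So measure the RNA before you dismiss any of the eight. Give nontoxic doses for 24 hours in serum-free medium, and run qPCR for NPPA and NPPB. Keep vehicle and endothelin-1, and add 10 nanomolar bryostatin-1 to show that you can catch a middling response. Take each gene's Cq minus the mean of two references, subtract the corresponding vehicle value, and raise two to the negative of that difference.

Do this across four or five differentiations. Say "inactive" only when both controls respond and both genes' upper confidence limits sit below a threshold drawn from vehicle variation. Repeat the doubtful ones.

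Remember that transcripts don't prove enlargement. Evidence from other lines and more mature cultures is thin, so pilot your imaging with those same controls.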